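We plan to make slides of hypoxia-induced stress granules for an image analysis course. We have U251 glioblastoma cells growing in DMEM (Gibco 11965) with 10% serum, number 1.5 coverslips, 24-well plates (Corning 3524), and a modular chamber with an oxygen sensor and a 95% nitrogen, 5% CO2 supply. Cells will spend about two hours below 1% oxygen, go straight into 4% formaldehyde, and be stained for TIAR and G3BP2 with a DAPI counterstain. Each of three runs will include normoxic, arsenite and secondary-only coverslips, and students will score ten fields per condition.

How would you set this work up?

The staining looks sound to me. TIAR and G3BP2 together identify granules convincingly, arsenite will show whether the antibodies work, and immediate fixation leaves little time for granules to dissolve on reoxygenation. Ten fields should be ample for teaching, provided a reasonable share of cells respond.

My doubt is whether these cells will run short of anything in two hours. The sensor reads the chamber gas, while the cells lie under several millimetres of air-saturated medium, in polystyrene that releases stored oxygen. A dense culture under shallow liquid might become hypoxic quickly, but the well-separated cells you want for segmentation could spend much of the exposure using up that reserve. This DMEM also contains 25 mM glucose, so glycolysis may sustain ATP and translation even once oxygen falls. The exposure may well work, but there is a real risk of beautiful arsenite slides beside hypoxic slides that look untreated.

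Removing glucose would probably strengthen the response, but students would then be scoring combined energy starvation under a hypoxia label. A much longer exposure is no guarantee either, since cells can adapt and clear their granules. I cannot tell from these details where the best window lies.

I would therefore equilibrate medium in the hypoxic gas overnight and put about 300 microlitres on each coverslip just before flushing the humidified chamber, giving the controls a matching change of air-equilibrated medium. Before the three runs, try two and four hours as separate exposures, with your planned controls, so that opening the chamber for one does not interrupt the other. Make the course slides at the shorter time that gives clear double-positive granules above the normoxic level, and hold off on the full batch if neither does.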